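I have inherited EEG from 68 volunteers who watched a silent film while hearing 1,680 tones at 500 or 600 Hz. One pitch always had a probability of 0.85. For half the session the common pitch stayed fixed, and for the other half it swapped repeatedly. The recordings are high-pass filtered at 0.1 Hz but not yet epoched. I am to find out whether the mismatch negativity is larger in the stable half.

My first decision is which tones count. With independent draws at probabilities p and q, demanding k identical predecessors leaves about N(pᵏq + qᵏp) deviants. For 840 tones, the customary five gives 56, whereas two gives 107. I must confirm that against the logs.

Fifty-six would show a handsome mismatch negativity. But I need the difference between two mismatch responses, which is smaller and has about twice the error of the pooled response. This filter also leaves drift in every trial. I could easily miss a real effect, and the extra trials would cut measurement error by nearly 30%.

So in both halves, my deviants will be pitch changes after at least two identical tones, and my standards will be the third tone of each run. I will fix that now, along with central electrodes and a window around 200 ms.

Two is not proven optimal, so I will also report the estimate and confidence interval under five. Finally, I will match preceding run lengths across halves to see whether local repetition explains any difference.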